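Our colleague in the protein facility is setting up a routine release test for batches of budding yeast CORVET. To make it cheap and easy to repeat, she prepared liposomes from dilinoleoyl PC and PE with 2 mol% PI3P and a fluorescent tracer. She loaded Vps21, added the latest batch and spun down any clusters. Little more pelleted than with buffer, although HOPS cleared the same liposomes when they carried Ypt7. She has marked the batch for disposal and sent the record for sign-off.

Using economical liposomes and validating them with HOPS is a natural choice, but this test would reject good CORVET. HOPS is tolerant of lipid composition, so it verifies only the mechanics of the assay. CORVET requires around 10 mol% PI3P, five times what she supplied. Correcting that alone will not be enough, because plain dilinoleoyl PC/PE is a poor substrate even at the higher level. The batch should be held and retested as follows.

First, make the complete vacuole-mimic mixture, with the additional PI3P taken out of the PC share. It contains 10 mol% long-chain PI3P, 37.6% dilinoleoyl PC, 18% dilinoleoyl PE, 18% soy PI, 8% ergosterol, 4.4% dilinoleoyl PS, 2% dilinoleoyl PA, and 1% each of diacylglycerol and fluorescent PE. It is not known which background components matter, so none should be dropped to save money. Palmitoyl-oleoyl substitutes are also unsuitable, probably because they pack more tightly.

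Second, extrude to 100 nm and supply one prenylated Vps21, as the GDI complex, for every 1,000 lipids. Allow exchange for 30 minutes at 30 °C in 20 mM EDTA and 1 mM GTP, then stop it with 25 mM magnesium chloride.

Third, hold 100 nM CORVET with 0.17 mM lipid at 27 °C for 10 minutes, running buffer-only and Rab-free samples in parallel.

Finally, record fluorescence before a 5-minute spin at 2,500 × g and in the supernatant afterwards. Report 1 − (after / before) beside the control values.

This composition has only modest evidence behind it. Before adopting it as a release standard, she should confirm it with a trusted batch, ideally at several PI3P levels up to at least 10 mol%, keeping PC plus PI3P at 47.6 mol%. The present record does not justify discarding anything.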